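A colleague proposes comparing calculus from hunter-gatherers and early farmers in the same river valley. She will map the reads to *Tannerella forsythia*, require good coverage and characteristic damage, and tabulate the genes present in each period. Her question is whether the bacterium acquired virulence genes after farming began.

This plan could mistake two species for one gaining genes. *Candidatus* Tannerella abscondita also maps to that reference, and its assembled genomes lack prtH and forsylisin, which both ancient and modern *T. forsythia* carry. It may be the supposed ancient, virulence-poor lineage, although only anecdotal sample overlap connects them.

She should assemble genomes, cluster them with genus-wide references at 95% average nucleotide identity, and map every sample competitively, adding this relative and the *T. serpentiformis* group. If many reads move and non-damage mismatches fall, she must compare periods within each species.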